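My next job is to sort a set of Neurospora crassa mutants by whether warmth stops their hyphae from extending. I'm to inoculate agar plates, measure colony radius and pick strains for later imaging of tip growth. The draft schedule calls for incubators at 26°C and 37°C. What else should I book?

I need something in between, because two healthy colonies would tell me only about those two temperatures. In budding yeast, some full-length boi1 alleles carried on plasmids sustain growth at 26°C and 37°C but not at 35°C. I can't assume Neurospora does likewise, but neither can I count on the hottest incubator being the hardest test.

I'll begin by adding 30°C and 35°C, measuring each mutant against wild type at the same temperature and repeating any dip with a fresh inoculum. No strain comes off my imaging list until I've read its middle plates.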